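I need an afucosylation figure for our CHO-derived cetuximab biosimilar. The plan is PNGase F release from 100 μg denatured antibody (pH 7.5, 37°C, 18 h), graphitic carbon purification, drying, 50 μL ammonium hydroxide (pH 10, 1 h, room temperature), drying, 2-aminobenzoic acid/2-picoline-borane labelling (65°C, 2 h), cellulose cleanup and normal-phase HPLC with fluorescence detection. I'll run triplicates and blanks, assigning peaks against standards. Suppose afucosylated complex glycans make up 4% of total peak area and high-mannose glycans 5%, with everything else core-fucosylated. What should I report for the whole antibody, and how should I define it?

The ammonium hydroxide step deserves a check, because base can epimerise or peel reducing glycans. To shift a 9% result by even one percentage point, however, it would have to remove or misassign roughly a tenth of the fucose-free glycans selectively. One hour at pH 10 and room temperature is mild: it opens lactones, but should cause little damage to the glycans and does not strip the α1,6-linked core fucose. The step can stay.

The more important consideration is which sites the figure describes. Cetuximab is glycosylated in the Fab as well as at Fc Asn297, and PNGase F releases both populations from denatured antibody. That suits a whole-antibody measurement, but Fab glycans are typically highly fucosylated and dilute the Fc afucosylation that governs FcγRIIIa binding and ADCC. With similar occupancy at both sites, the Fc value could be up to roughly twice the pooled value. An Fc-specific claim would therefore need separate analysis, such as IdeS digestion and Fc isolation before release, or glycopeptide LC-MS.

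For the whole antibody, report 9% total afucosylated N-glycans, comprising 4% afucosylated complex and 5% high-mannose glycans. Define this as the summed area of all glycan peaks lacking core fucose, divided by total glycan peak area, multiplied by 100. Each glycan carries one fluorophore, so this approximates the mole percentage of released glycans, rather than the percentage of antibody molecules. State that Fab and Fc glycans are pooled, and list both components, since some conventions reserve "afucosylation" for the 4% that excludes high mannose.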